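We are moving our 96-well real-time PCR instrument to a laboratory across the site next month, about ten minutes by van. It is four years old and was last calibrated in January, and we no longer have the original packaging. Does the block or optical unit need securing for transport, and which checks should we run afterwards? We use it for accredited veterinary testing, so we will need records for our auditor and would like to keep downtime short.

Assume it needs securing until the manufacturer confirms otherwise, because many models have a transport lock, block insert or software command that parks the optics. Ask whether they can lend a crate and whether moving it yourselves affects your service contract.

Before moving, back up the data and calibration files, run a reference plate using a routine assay with replicate standards, weak positives and negatives, and decontaminate the instrument. Save aliquots from the same lots for afterwards. Transport it upright in a rigid, foam-lined box, strapped down. Set it on a level bench, remove any locks and allow a few hours to reach room temperature before powering up.

Run the self-test, background check and optical verification, recalibrating dyes and uniformity if these fail or the manual requires it. I would also have the block temperatures traceably verified, since January's certificate cannot show that the move did no harm. Then repeat the reference plate against criteria agreed beforehand, for example mean Cq within 0.5 cycles, efficiency of 90 to 110%, all weak positives detected and clean negatives.

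For the auditor, keep one change-control record containing the risk assessment, both runs, certificates, updated equipment location and signed return to service. Ask your quality manager now whether the accreditation body needs notifying. With the engineer booked in advance, expect one to two days of downtime, and arrange cover for urgent samples.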